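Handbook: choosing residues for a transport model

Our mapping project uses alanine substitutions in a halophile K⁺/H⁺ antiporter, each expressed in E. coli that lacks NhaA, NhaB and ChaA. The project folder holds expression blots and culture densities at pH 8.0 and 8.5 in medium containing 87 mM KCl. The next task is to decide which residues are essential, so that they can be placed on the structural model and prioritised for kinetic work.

The map needs reliable active or inactive calls, which the existing densities cannot provide. Supplemental potassium lets cells with dead variants grow at pH 8.0, hiding essential residues. At pH 8.5, working variants may fail, making dispensable residues look essential.

1. Regrow the panel at pH 8.0 without the KCl, so that growth depends on the transporter. Per litre, combine 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid. Adjust with Tris base alone to avoid adding potassium or sodium.
2. Raise starters in the pH 7.0 version to OD600 1.0 and dilute them 1:100, so that all variants begin alike.
3. Measure after 24 hours at 37 °C, so that slow rescue is not mistaken for lost function.
4. Check that all strains grow at pH 7.0, and that wild type grows at pH 8.0 while vector and a Na⁺(Li⁺)-only antiporter fail. Support for this recipe is narrow, so each batch needs validating.
5. Shortlist variants that are expressed but fail. Recheck them against vector with 87 mM KCl, since they may merely bind potassium weakly.
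6. Verify assignments by acridine orange dequenching in everted vesicles with sodium-free KCl, because growth only implies transport.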